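Blood-brain barrier models are meant to show which drugs can cross a tightly sealed layer of cells. Many human stem-cell versions are ready in two days, but mouse embryonic versions take about a week, for unknown reasons. Used on day two, a good mouse culture seems unable to seal.

More broadly, an observation window fitted to fast cases makes a delayed outcome look like one that will never come.

**Exercise**

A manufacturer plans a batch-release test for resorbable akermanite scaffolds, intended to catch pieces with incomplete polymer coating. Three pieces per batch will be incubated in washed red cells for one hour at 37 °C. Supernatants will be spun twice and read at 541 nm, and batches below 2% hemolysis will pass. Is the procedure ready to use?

**Solution**

The one-hour window corresponds to the two-day schedule, and the ceramic's effect on red cells to the slowly forming seal. The scaffold is still reacting when the test ends, so its capacity for damage will be underestimated. Defective batches could be released, and the procedure is therefore not ready.

Bare and coated akermanite can both be non-hemolytic at one hour, although by 24 hours bare ceramic can lyse roughly a third of the cells and coated forms markedly fewer. Ongoing ion exchange is the probable explanation.

Barrier cultures can be monitored repeatedly, but these tubes are spun down for reading, so prepare separate triplicates for 1 and 24 hours. Supply each time with saline and water-lysed controls and cell-free blanks. Because the 2% limit was devised for short tests, include bare, partly coated and properly coated reference pieces. Confirm that the 24-hour reading separates them, and set the release limit on that reading.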